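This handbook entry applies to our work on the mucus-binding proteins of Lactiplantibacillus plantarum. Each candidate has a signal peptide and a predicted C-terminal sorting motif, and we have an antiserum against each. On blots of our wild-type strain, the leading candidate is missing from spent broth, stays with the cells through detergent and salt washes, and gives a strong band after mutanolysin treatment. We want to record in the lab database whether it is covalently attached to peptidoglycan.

Do not enter "covalent" on these blots alone. A protein can give this entire pattern in cells that have no sortase, because washes break only some non-covalent contacts and wall digestion also frees tightly bound or trapped material.

1. Grow the wild type alongside a strain lacking every sortase, or one with the candidate's sorting motif mutated. This comparison matters most, because it tests whether retention needs the anchoring reaction. Check the genome first, since a pilus sortase, if present, can remain active after srtA is deleted.
2. Include a deletion of the candidate gene to establish that the antiserum detects the right protein.
3. Save the medium, where unanchored protein may collect. Treat separate cell aliquots with 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), buffer alone, and mutanolysin in 0.5 M sucrose with protease inhibitors. Both washes are needed because they release different proteins. Intact protoplasts argue against lysis but do not identify the bond.
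4. Load equal cell equivalents (optical density multiplied by culture volume) so that lanes are comparable. Probe for a known non-covalently bound protein to confirm that the washes worked.
5. Compare the strains in every fraction. Movement into the mutant's medium or washes supports sortase-dependent anchoring, even when its wall band remains strong.
6. If the strains match, fractionation cannot decide. Test whether the candidate stays with purified walls after boiling in SDS, or identify its peptidoglycan-linked peptide by mass spectrometry.
7. Record only what was shown. Enter "tightly wall-associated, non-covalent binding not excluded" for wild-type data alone, and "sortase-dependent" or "motif-dependent anchoring" for a shift. Only chemical analysis demonstrates the bond directly. Protein that a mild wash removes from intact cells can reasonably be entered as not covalently bound.

How often unanchored proteins mimic anchored ones is unknown, so run the comparison for each candidate.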